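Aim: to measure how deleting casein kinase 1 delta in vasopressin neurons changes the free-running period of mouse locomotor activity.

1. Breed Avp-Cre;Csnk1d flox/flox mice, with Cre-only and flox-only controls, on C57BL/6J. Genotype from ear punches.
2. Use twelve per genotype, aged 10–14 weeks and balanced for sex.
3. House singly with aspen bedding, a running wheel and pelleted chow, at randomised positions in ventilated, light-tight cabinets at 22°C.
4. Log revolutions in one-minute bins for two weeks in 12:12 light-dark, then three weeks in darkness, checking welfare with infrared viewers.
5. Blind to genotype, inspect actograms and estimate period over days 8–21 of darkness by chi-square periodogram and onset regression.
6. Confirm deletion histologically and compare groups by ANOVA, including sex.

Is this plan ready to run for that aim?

A mouse entering this experiment first has to adjust to solitude and a wheel, and two weeks under a light cycle should let its running settle. Once the lights stay off, I ask what could still tell it the time. The cabinets exclude light, temperature is steady, and infrared welfare checks should not appreciably reset its clock. Husbandry noise or neighbouring wheels might provide weak cues, but positions are randomised, and the actograms should expose any locking to a daily routine.

During the first days of darkness, the animal still carries effects of the previous light cycle. Starting analysis on day 8 avoids the strongest transients and leaves fourteen days, enough to resolve a meaningful period difference. Running itself can feed back on the clock, but every genotype has a wheel, and locomotor period is the stated aim. Oestrous cycles may shift female onsets from night to night, although the window spans roughly three cycles and the periodogram does not depend on onsets alone.

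I also wonder whether the mouse is thirsty, since vasopressin neurons govern water balance and some Cre insertions reduce vasopressin production. The Cre-only group would reveal a period effect of the driver, while the flox-only group covers the modified allele. Deletion outside the suprachiasmatic nucleus, or during development, would complicate a claim about the adult nucleus alone, but the aim concerns vasopressin neurons generally. Ear punches cannot demonstrate deletion in those neurons, which is why the planned histology matters. If deletion loosens coupling between clock cells and fragments activity, actogram inspection and two period estimates should make that apparent.

None of these concerns survives as a reason to alter the design. I am fairly confident that the mice will be free-running when measured and that the risk of a misleading period comparison is low. I would go ahead as planned.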